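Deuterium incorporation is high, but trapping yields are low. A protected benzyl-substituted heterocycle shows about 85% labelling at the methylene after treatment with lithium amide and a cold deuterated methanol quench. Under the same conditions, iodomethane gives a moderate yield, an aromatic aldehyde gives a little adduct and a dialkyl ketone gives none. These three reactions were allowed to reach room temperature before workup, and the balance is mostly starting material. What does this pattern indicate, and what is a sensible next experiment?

The pattern suggests that deprotonation works, but carbonyl addition reverses on warming. A stabilised benzylic anion is a reasonable leaving group, so the alkoxide can fragment and return starting material, whereas deuteration and methylation are effectively irreversible. The ketone probably also loses a proton to your anion, giving an enolate instead of an adduct.

I'd repeat the aldehyde reaction in two vials at −78 °C with 1.5 equivalents of freshly purified aldehyde. After 30 to 60 minutes, quench one cold with acetic acid in THF, and let the other reach room temperature before quenching. Compare crude NMR yields against an internal standard. More adduct in the cold vial supports reversal, and the fix is a cold quench or trapping the alkoxide with TMSCl before warming.

If both are poor, suspect slow addition or interference from the base, since lithium amides can add to or reduce aromatic aldehydes. Cut any excess base, try LiTMP, or use n-butyllithium if the heterocycle tolerates it. It is also worth adding starting material to base already quenched with deuterated methanol, because labelling there would mean exchange is inflating your 85%.

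For the ketone, transmetallate with dry cerium chloride or add lanthanum chloride/lithium chloride solution to suppress enolisation, and again quench cold.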